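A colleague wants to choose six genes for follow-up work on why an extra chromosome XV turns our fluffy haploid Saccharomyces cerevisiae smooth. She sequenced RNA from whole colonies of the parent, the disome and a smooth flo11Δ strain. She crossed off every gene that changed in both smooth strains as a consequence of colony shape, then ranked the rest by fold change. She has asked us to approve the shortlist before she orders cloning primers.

Hold the order, because the crossed-off genes may include her best candidates. Losing colony structure can have little effect on expression. Deleting FLO11 changes many genes and lowers its own upstream regulators, TEC1 and MGA1. A disome that represses FLO11 can share that response, so her filter could discard regulators that help cause smoothness.

She should make two independent cis3Δ isolates in the euploid parent and sequence them alongside the other strains. This cell wall deletion has support from only one background, so she must confirm that it gives smooth colonies and preserves most FLO11 expression in hers.

Next, she should calculate log2 fold changes against the parent, leaving chromosome XV out of normalization and subtracting one from its genes' values in the disome. Only genes that move by similar amounts in all smooth strains should be set aside as likely effects of shape. Those shared with flo11Δ alone go back into the ranking. If the disome represses FLO11, restoring its expression would help test which of them respond to reduced Flo11.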